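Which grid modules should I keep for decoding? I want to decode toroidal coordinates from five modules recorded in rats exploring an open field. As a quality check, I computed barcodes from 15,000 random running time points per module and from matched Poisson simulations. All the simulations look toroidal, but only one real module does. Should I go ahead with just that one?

Don't discard any yet. Random time points flatter Poisson simulations and largely conceal recorded tori, while the most active time points do the reverse. Run every module and simulation through the same pipeline with both 15,000 random and the 15,000 most active running vectors. Include a control with all simulated rates multiplied by one rectified cosine sum, averaging one, at your spike spectra's peak frequencies. It should behave like the real cells. Report both selections, judge them against shuffles, and never exclude a module because its random sample failed.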